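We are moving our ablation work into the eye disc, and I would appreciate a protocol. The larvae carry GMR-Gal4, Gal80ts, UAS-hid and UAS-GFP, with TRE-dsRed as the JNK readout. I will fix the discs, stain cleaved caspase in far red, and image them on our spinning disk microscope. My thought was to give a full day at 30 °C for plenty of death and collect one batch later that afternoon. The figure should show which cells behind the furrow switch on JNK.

Use a shorter pulse and collect a recovery series before settling on one time. TRE-dsRed has to be transcribed, translated and matured, so it becomes visible hours after caspase activation. Cells far into apoptosis lose reporter signal, probably through the death process. After a full day of induction plus a wait, you could see only red survivors even if the dying cells had also activated JNK.

1. Keep the cultures at 18 °C until induction.

2. Give a pulse at 30 °C. About 12 h is a reasonable first try in the eye disc. The usual wing disc starting point, 6 h of induction and 6 h of recovery, may not carry over exactly.

3. Return the larvae to 18 °C and fix batches after 0, 6, 12 and 24 h. Expect a weak signal at first, a peak some hours into recovery, and little left after a day.

4. Run larvae without hid through the same shifts. Compare each batch with these controls and with the 0 h batch, using fixed imaging settings.

5. Adjust from what you see. Caspase staining without a rise in dsRed calls first for more recovery. Heavy death with dsRed only in survivors calls for a shorter pulse, such as 6 h, before you decide that dying cells lack JNK activity.

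6. Choose the schedule that best shows dsRed in caspase-positive cells, even if it kills fewer cells.

7. Map the driver domain with GFP, which persists through recovery, and score caspase independently. Red survivors within that domain may be answering their own Hid, so they cannot establish a signal from dying neighbors.

The evidence for these times is qualitative and covers few schedules, so trust your own series over the suggested hours. If you later switch to phospho-JNK staining, work out its timing afresh.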